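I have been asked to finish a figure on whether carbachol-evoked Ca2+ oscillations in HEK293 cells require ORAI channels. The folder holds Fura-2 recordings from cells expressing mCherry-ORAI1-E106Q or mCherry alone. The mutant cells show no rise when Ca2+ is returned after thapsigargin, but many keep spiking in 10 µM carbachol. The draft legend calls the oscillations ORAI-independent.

I can't keep that legend yet. Influx too small for Fura-2 to detect could be refilling the stores, so a flat add-back doesn't prove complete block. E106Q can leave HEK293 cells oscillating, although it largely stops oscillations in HSG salivary cells.

I need a zero-entry reference in the carbachol assay itself. I'll record control, mutant and ORAI triple-knockout cells side by side in 2 mM Ca2+, then give the spiking mutant cells 5 µM Gd3+. If they fall silent like the knockouts, residual entry was probably sustaining them.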